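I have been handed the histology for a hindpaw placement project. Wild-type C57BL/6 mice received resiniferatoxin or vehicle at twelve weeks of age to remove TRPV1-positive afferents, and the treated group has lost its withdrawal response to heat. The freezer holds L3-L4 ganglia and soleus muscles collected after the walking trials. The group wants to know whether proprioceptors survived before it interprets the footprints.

These are wild-type animals given a drug as adults, so the cells at risk are those that carried TRPV1 channels at twelve weeks. That decides how widely I need to sample.

I would distrust a leg-only check if constitutive Trpv1-Cre had driven the ablation. Cre permanently records embryonic expression, which includes some proprioceptors that serve back muscles and contact the median motor column. Even a receptor-based ablation triggered in adulthood would inherit that history, and I would need thoracic ganglia, erector spinae and bouton counts by motor column.

Nothing in these mice records that history. Resiniferatoxin acts on the channel itself, and having expressed it before birth does not make an adult neuron vulnerable. I therefore have no reason to expect hidden loss confined to the back. The ordinary lumbar and leg check suits the hindpaw question, and the stored tissue is enough.

1. I will code the samples so that I am blind to treatment, and process both groups together.
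2. I will section the L3-L4 ganglia and stain for parvalbumin, with Runx3 to distinguish proprioceptors from parvalbumin-positive touch neurons. I will express counts per ganglion, because losing nociceptors would inflate proprioceptors as a percentage of surviving neurons.
3. On neighboring sections, I will stain for TRPV1 to confirm that the intended cells are depleted. The antibody is appropriate here because current expression is what the drug targeted.
4. I will stain soleus for VGLUT1 and neurofilament, then count innervated spindles and tendon organs across equivalent regions.
5. I will compare treated and vehicle groups with the mouse as the unit, giving each difference with its confidence interval.

If TRPV1 cells are depleted while proprioceptor numbers and muscle endings match the controls, I will report that proprioceptors were spared, and the footprint analysis can go ahead.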